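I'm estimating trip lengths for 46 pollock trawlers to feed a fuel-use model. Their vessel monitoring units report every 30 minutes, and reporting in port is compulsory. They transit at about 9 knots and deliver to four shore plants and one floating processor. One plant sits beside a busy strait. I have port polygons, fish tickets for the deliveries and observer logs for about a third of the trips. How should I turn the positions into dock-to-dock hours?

Your biggest job is finding deliveries that the positions miss. Compulsory reporting can still leave something like one trip in eight without an in-port record at its start or end. Polygons alone would fuse or mistime those trips, and marking them as suspect would give your model no usable hours.

Begin by removing positions implying more than 14 knots and tabulating where gaps occur. If they are negligible near ports, your polygons will do for splitting.

Otherwise, draw a zone around each plant and the processor, and treat crossings as provisional boundaries. Use 10 nautical miles where boats approach only to deliver, and less beside the strait or fishing grounds.

Next, calculate spare time = gap − (d1 + d2)/v, with d1 and d2 the distances to port on either side of the gap. Suppose a trawler disappears inbound 12 miles out and reappears outbound 15 miles out, eleven hours later. At 9 knots, travel takes three hours, leaving eight for a delivery, so you split there. Beside the strait, also check speed to distinguish stopping from passing. Tune each port's thresholds on observed trips, as there are no universal values.

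Match tickets by vessel, dates and fishing area to corroborate calls and identify missing ports. If the ticket's port requires an impossible speed, take the one nearest the last position.

Now carry each trip to the dock, since splitting mid-gap would count unloading as sea time. For small zones, add distance divided by speed. For large ones, add the mean dock-to-boundary time from gap-free tracks, separately by port and direction. That restores around three hours per trip with 10-mile zones.

Discard fragments of about four records or fewer. Check against observer logs not used in tuning, allowing an hour, and plot disagreements because logs can be wrong. Inspect long trips, particularly those with gaps over four hours. Distrust durations below about 200 minutes, and expect gaps to understate distance travelled.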